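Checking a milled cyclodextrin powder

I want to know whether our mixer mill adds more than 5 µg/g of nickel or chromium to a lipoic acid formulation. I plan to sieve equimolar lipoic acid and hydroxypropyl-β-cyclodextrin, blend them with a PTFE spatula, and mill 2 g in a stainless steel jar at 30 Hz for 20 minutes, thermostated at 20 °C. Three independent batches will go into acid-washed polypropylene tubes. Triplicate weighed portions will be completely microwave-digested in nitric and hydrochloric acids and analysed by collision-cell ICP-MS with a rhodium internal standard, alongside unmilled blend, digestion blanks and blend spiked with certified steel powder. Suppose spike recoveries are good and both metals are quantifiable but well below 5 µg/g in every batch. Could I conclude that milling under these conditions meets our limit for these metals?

Because the hoped-for result is a low number, I am mainly looking for ways that metal could be present and go unseen. ICP-MS responds to ions of a given mass reaching the detector, so undissolved steel would be the obvious route. Stainless steel can resist nitric acid alone, but you include hydrochloric acid and microwave heating, and the steel powder spike tests particle dissolution directly. Good recovery would largely settle that concern.

Could the formulation hide the metals? Lipoic acid can bind them and cyclodextrin can form complexes, but complete digestion destroys both. Residual carbon, sulfur and acid could alter sensitivity, although rhodium corrects general suppression and the spiked blend checks recovery in this matrix. Argon-carbon and chlorine-oxygen ions can imitate chromium, but the collision cell reduces them, and any remainder would raise the apparent concentration. That could explain a small signal even if the mill shed nothing, but it would not produce a false pass.

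Sieving could also contribute metal, as could the ingredients or acids. The unmilled blend and digestion blanks address those sources. More importantly, if the total in the milled powder is well below 5 µg/g, the amount added by milling must be below it too, whatever the starting level.

I also wonder about uneven wear debris. The limit corresponds to only 10 µg of either metal in a 2 g batch, so a rare large flake could escape sampling. However, milling mixes the powder vigorously, and nine portions from three batches, consistently well below the limit, would make substantial hidden contamination unlikely. Patchy debris would usually show itself as scatter between portions.

I would go ahead as planned. With the recoveries and results you describe, I am confident that the risk of a false pass is low, and you could conclude that milling this formulation in this jar, at 30 Hz for 20 minutes and 20 °C, meets your limit for both nickel and chromium.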